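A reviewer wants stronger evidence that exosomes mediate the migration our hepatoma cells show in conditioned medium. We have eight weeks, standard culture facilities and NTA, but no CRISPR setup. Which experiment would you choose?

I'd do a depletion and add-back experiment. It tests directly whether the activity leaves the medium with the vesicles and returns with them, and it fits into eight weeks.

1. Spend two weeks piloting collection and depletion. Condition serum-free or EV-depleted medium for 24 to 48 hours, keeping viability above 90%. Clear it at 300 g for 10 minutes, 2,000 g for 20 minutes and 10,000 g for 30 minutes, and check that it still drives migration.
2. Keep some cleared medium intact and spin the rest at 100,000 g for two hours at 4 °C. Save the supernatant and wash the pellet in PBS. Aim for at least 80% depletion by NTA, counting a medium blank too.
3. Compare unconditioned medium, intact conditioned medium, depleted medium, depleted medium plus EVs, and unconditioned medium plus EVs. Add back at one and three times the original particle concentration, since matching by starting volume ignores isolation losses. Include a mock pellet from unconditioned medium.
4. Run three independent preparations in weeks three to six, using your original migration assay with triplicate wells and blinded scoring. Keep it within 24 hours and count cells in parallel to exclude proliferation.
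5. Use the last fortnight for repeats and blots for CD63 or CD9, TSG101, calnexin and ApoB. Hepatoma cells secrete lipoproteins that NTA counts as particles, so ApoB matters here.

Loss of activity followed by rescue is the result you need. If depleted medium stays active despite good depletion, soluble factors contribute and the claim should be softened.

Without an ultracentrifuge, or if the pellets are contaminated, concentrate the medium and use size exclusion, comparing EV and soluble protein fractions. If the reviewer specifically wants secretion blocked, add two RAB27A siRNAs with EV rescue. GW4869 at around 10 µM is quicker but less specific.

In the revision, call them small EVs, because these experiments don't establish endosomal origin.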